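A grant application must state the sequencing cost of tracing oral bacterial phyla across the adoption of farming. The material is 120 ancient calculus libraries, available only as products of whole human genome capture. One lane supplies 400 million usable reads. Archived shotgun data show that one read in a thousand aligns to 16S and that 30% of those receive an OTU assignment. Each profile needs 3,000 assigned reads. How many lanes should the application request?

A budget built straight from the archived rates would request three lanes and could buy only half the usable reads needed.

To see why, follow D reads through the analysis. A fraction f aligns to 16S, leaving D × f, and capture generally does not reduce this fraction. OTU picking then keeps a fraction p in shotgun data, but only p × r in captured data. For calculus, r starts at about 0.5, even if human DNA remains below 1%. Setting the yield equal to the target T and solving gives:

D = T ÷ (f × p × r).

Thus D = 3,000 ÷ (0.001 × 0.30 × 0.5), or 20 million reads. Twenty libraries fit in a lane, so request six lanes. Phylum proportions tend to survive capture, so the historical question remains approachable.

Because r is poorly characterized across protocols, include a pilot. Process several captured libraries alongside their archived data, take the ratio of assignment rates, and recalculate. Check duplication too, since the derivation assumes that additional reads represent new molecules.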